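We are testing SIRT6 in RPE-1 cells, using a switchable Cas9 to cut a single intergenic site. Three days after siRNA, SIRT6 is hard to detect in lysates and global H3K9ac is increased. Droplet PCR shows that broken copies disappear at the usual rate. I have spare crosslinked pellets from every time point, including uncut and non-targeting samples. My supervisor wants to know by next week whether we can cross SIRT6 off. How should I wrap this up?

Use those pellets before crossing anything off. Lysates cannot tell you whether the remaining SIRT6 collects at your cut, which may need very little of it.

Run ChIP for SIRT6, H3K9ac, total H3, and IgG on the full series, with the same antibodies for both siRNAs. Include the last harvests, since delayed recruitment looks like absence early on. Amplify just to one side of the cut and at a remote locus, and check in your droplet data that cutting was similar.

Work in percent input minus IgG. Wherever the non-targeting signal is clearly above background, knockdown divided by non-targeting gives the fraction of occupancy left. The uncut samples show how much binding the break caused. Plot H3K9ac divided by H3 alongside it.

You can drop SIRT6 for this repair readout if it stays near background and local acetylation stays high throughout. If it turns up, especially as acetylation declines, tell your supervisor that repair was normal at this depletion but the question is open. Then repeat the repair assay and ChIP in a knockout or degron line.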